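An electrophysiologist naturally assumes that a real proton current will be sizeable and reverse at the predicted voltage. But in small suppressor cells from mouse tumours, currents are tiny and electrical leak shifts the apparent reversal. Those requirements would probably reject many sound recordings.

Brain imaging software similarly assumes that brain is bright. When EEG equipment darkens a patch of cortex, the software excludes it, and the untested region looks inactive. Both rules mistake a weak example for a false one.

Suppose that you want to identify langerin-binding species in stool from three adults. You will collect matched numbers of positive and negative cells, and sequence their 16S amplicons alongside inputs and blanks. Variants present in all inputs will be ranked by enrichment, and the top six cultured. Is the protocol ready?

Presence in the input is your brightness requirement, and rare cells are your dim cortex. Binders that become detectable only through sorting will go untested, making binding seem confined to common residents. Unlike a dim image, a zero cannot be rescaled, so amend the protocol as follows.

1. List separately, without scores, variants absent from inputs but recurring in positive fractions across donors.
2. Demote those equally prominent in blanks or negatives. A skin or environmental habitat does not rule out binding.
3. Test pure cultures from both lists, requiring inhibition by 20 µg/mL mannan and by 10 mM EGTA.
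4. Report confirmed additions as binders detected only after sorting.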